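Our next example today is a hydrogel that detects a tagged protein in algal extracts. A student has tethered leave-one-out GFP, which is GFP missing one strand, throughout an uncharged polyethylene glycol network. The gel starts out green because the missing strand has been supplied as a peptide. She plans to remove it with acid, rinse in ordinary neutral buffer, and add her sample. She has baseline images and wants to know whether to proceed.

Ask yourselves what the emptied sensor could stick to. On a positive scaffold such as Ultrabithorax, the negative residues around its pocket appear to bind the support and block incoming peptide. That situation calls for 1.0–1.25 M NaCl during stripping and refolding. Her network, however, is uncharged, so that attraction is absent and gives her no reason to add molar salt. She should go ahead with her acid treatment and ordinary rinse, then compare gels with and without fresh peptide, as she would for any new sensor.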